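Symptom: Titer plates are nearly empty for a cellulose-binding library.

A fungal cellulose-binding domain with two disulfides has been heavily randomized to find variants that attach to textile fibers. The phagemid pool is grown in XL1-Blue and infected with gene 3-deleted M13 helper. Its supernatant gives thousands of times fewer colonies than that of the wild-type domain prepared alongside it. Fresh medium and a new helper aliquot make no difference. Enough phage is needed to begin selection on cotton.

Likely cause: The healthy wild-type yield argues against faulty reagents. XL1-Blue has F pili, which may let phagemids encoding harmful variants spread through the culture. This explanation is unconfirmed. To test for suppression, superinfect a 1:1 mixture of wild-type and library cells and look for much less than half the wild-type yield.

Remedy: Move production into an F-negative host. Such cells cannot be superinfected, so establish the kanamycin-resistant helper genome in DH5alpha by transformation and prepare electrocompetent cells. Purify library plasmid from a helper-free culture and electroporate it into them. Collect at least three transformants per original clone to keep about 95% of an evenly represented pool. This may be impractical for very large libraries.

Following recovery, shake overnight at 32°C in a non-baffled flask containing ampicillin (50 µg/mL) and kanamycin (70 µg/mL).

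Verification: Titer on F-positive TG1, looking for 10^10 to 10^11 ampicillin-resistant units per mL and over 1,000-fold fewer kanamycin-resistant units. Compare input and packaged pools by sequencing. Use TG1 to recover cotton-bound phage, but return their plasmids to the F-negative host for production.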